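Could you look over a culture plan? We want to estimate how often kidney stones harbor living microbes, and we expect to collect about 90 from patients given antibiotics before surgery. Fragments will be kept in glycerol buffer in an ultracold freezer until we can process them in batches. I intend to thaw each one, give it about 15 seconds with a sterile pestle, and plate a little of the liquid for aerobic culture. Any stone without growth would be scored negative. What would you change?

I would replace the pestle with metal-bead beating. With thawed stones like yours, such a short grind misses about a quarter of the stones that grow after beating, so your estimate would come out too low. The losses span Gram-negative bacteria, Gram-positive bacteria and yeast. Some are probably stones with barely enough organisms to put a colony on the plate, but heavily colonized stones get missed too.

1. Store the fragments at −80°C. After thawing, put each in a metal-bead tube with 1 mL of sterile 30% glycerol in phosphate-buffered saline. Start a buffer-only blank and take it through every step.
2. Beat once for 15 seconds. The nominal speed on a Bead Ruptor 24 is 8,000 rpm, but confirm the setting and unit, since that machine is normally set in m/s.
3. For one workable plating routine, rest the tube on ice for 10 minutes and pulse spin it. Spread 10 µL of supernatant on 5% blood agar and another 10 µL on MacConkey agar.
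4. Incubate at 37°C in 5% carbon dioxide for 48–72 hours.
5. Read the blank first. If it grows, find the contamination before interpreting the stones.
6. Identify all growth, however sparse, and multiply colonies by 100 to get colony-forming units per mL of supernatant. Beating seldom loses a stone that grinding would catch, although it can miss a member of a mixed culture.

If you would have to buy the instrument and could instead grind to a uniform consistency, borrow one first. Randomize mass-matched portions of several dozen stones between beating and thorough grinding, with equal buffer volumes and blanks. Should thorough grinding match on both positivity and colony counts, it is a sound choice. Should it fall behind, buy the beater. Unless you have that match in hand, give every stone one 15-second beating cycle.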